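A 19K band on a prion protein blot is supposed to signal BSE. I read today that goat scrapie can produce it too, depending on which mouse line receives the sample, probably because some hosts favour a minor component. Each line therefore needs its own reference samples.

I also read about a zebrafish pacemaker reporter that lights up the heart's outer layer as well. In one double mutant, those cells mimic a large pacemaker where there is none. I see no common mechanism, but in both cases a sign that is reliable in one setting takes in something else in another.

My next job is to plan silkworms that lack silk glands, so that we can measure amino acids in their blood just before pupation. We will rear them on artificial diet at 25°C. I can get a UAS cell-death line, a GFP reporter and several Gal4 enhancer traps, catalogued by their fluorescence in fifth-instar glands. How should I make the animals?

The catalogue entry is my diagnostic band, and the embryos and young larvae are settings where it hasn't been examined. Any vital cells expressing the driver there would die, and I might blame the lost animals on missing glands.

For silkworms this is only a suspicion, but Drosophila gives me grounds. Its supposed salivary gland drivers AB1, C147, T155 and 34B produce no surviving larvae with UAS-hid, probably through expression elsewhere. GawB-derived hsp70-Gal4, never heat-shocked and kept below 30°C, removes the glands and permits pupariation on fresh, moist yeast paste.

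I can't assume that this quirk of a fly construct transfers, but I can borrow the screen. I'll inspect each trap with GFP from embryo to last instar, then run small ablation crosses. I'll accept a line only if larvae reach my sampling stage with glands missing, but won't require pupation, which losing the silk glands may itself prevent. If every larva dies young, I'll change drivers before scaling up.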